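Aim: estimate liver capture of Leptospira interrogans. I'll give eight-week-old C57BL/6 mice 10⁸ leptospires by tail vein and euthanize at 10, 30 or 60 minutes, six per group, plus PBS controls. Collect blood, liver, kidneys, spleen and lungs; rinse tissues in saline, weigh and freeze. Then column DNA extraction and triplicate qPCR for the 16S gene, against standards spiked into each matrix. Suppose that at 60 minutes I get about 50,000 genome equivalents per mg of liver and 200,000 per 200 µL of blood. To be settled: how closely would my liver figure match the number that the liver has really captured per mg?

Let's follow the 10⁸ organisms from the tail vein. A mouse liver weighs roughly 1,000 mg, so 50,000 per mg gives us about 5 × 10⁷ genome equivalents, or half the nominal dose. Blood contains 1,000 per µL, so roughly 1.5 mL holds 1.5 × 10⁶. Leptospires take many hours to double, so growth adds almost nothing.

Next we remove the liver. Rinsing leaves blood in the sinusoids, and we will count its bacteria as captured. If blood occupies roughly 10 to 20% of the tissue, each mg contains 0.1 to 0.2 µL, carrying 100 to 200 genome equivalents. That is only 0.2 to 0.4% of our signal. Even a milligram of pure blood would supply just 2%, so perfusion would make no useful difference at this time point. We should repeat that calculation at 10 minutes, when the blood load will be higher.

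Could captured organisms disappear before we count them? Kupffer cells can kill and digest them, but a short PCR target outlasts viability. Some loss within an hour is possible and would make us underestimate cumulative capture. Still, with about half the nominal dose accounted for, there is room for only about a twofold shortfall, provided that the inoculum and standards are counted on the same basis.

Finally we freeze, extract and amplify. Some DNA stays on the column, and liver components can inhibit PCR. Standards spiked into liver before extraction experience the same losses, and whole leptospires as standards also account for 16S copies per organism. Ordinary calibration error remains, roughly tens of percent.

We should therefore expect the figure to match the real captured burden closely, at about 50,000 genome equivalents per mg within normal qPCR accuracy. Subtracting trapped blood would leave about 49,800 to 49,900. The number includes surface-bound and internalised organisms, whether alive or recently killed.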